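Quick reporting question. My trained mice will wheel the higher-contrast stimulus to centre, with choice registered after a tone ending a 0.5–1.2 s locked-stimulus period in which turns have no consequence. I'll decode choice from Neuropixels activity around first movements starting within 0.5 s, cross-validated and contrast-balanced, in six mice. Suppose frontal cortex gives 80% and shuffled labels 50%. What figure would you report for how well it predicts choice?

Your activity comes from the first movement, while your label comes from the response after the tone, so a mouse could change its mind in between. Trained mice usually turn early in the direction they finally choose, however, and any reversals are already counted in a score tested against registered choice. If roughly 10% of trials reversed and the decoder read only the initial direction, 80% for choice would correspond to about 88% for that direction. Reversals would therefore cost you accuracy, and they give you no reason to adjust the figure.

The shuffled comparison removes every association with the label, including movement. Left and right choices differ in paw and wheel motion, and that difference does not cancel against the shuffle. It could supply much of the signal in a window spanning movement onset, which limits a claim about decision formation but leaves the prediction of the later registered choice valid. Stimulus differences are handled by your balancing, provided choices are balanced within each left–right contrast pair.

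I would report 80% cross-validated, contrast-balanced accuracy against a 50% shuffled baseline, with the spread across the six mice. Describe it as decoding of the eventual choice from frontal activity around the first movement, on trials with movement within 0.5 s. Give the fraction of trials included and the agreement between first turn and final choice alongside it. A claim that frontal cortex predicts choice before the mouse moves would need a window ending before onset.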